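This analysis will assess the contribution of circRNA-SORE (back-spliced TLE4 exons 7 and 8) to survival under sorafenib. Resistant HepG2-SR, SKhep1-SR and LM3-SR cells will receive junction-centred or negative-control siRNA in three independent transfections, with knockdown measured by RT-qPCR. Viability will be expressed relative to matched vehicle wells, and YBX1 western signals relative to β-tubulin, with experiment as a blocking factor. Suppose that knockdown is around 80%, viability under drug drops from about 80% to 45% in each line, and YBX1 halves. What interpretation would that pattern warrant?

Let's follow a resistant cell through the experiment. It first meets transfection reagent, perhaps during a break from sorafenib, and then spends a few days losing the circle and facing the drug. Could handling alone have made it sensitive? Control cells take the same journey and retain about 80% viability, so resistance largely survives. Normalising each siRNA to its own vehicle wells also accounts for a general growth penalty. The fall to 45% therefore reflects greater drug sensitivity.

Now we follow the siRNA. Once loaded into Argonaute, it finds a complete match across the back-splice junction. Linear TLE4 offers only about half that match at either exon end, which is poor material for cleavage, so substantial loss of the parent transcript is unlikely and easily checked by qPCR. Seed-mediated repression of other genes is more plausible, and the same sequence could do that in all three lines. It would, however, have to produce a large sensitisation in each background. We cannot exclude that, but with 80% depletion of the intended target, an on-target effect is the more likely reading.

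Finally, what state is the cell in when we collect its protein? If it is already dying, YBX1 could fall as a consequence. Normalising to β-tubulin corrects for having fewer cells, so we would need selective loss of half the YBX1. That is conceivable in heavily drug-damaged cultures, but much less so in vehicle-treated or early samples.

We can reasonably conclude that circRNA-SORE contributes to viability under sorafenib in all three resistant lines and helps maintain YBX1 abundance. A second junction siRNA or rescue with an siRNA-resistant circle would strengthen that attribution. The pattern is consistent with YBX1 mediating the protection, although establishing this would require restoring YBX1 and recovering resistance, and a death assay would separate increased killing from slower growth.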